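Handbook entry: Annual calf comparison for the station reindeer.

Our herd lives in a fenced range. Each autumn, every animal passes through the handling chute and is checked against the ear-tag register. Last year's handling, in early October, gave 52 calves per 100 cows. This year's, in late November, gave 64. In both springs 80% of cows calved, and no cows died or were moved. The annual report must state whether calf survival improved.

1. **Confirm that the register is reconciled.** In surveys of free-ranging herds, calf:cow ratios can increase over autumn, possibly because mothers are slow to join the groups observers find. Those surveys need an estimated date effect when their timing differs. Here every animal goes through the chute, so grouping cannot affect who is counted.

2. **Use the ratios as recorded.** A slope borrowed from field surveys would remove a detection bias that these counts do not have.

3. **Divide calves per cow by the proportion that calved.** Because the cow population was unchanged, this gives survival from birth to handling. Last year's value is 0.52 / 0.80 = 0.65, and this year's is 0.64 / 0.80 = 0.80.

4. **State both handling dates.** After calving, the number of calves in a closed herd can only hold steady or fall. This year's survival to early October was therefore at least 0.80.

5. **Report that survival was higher this year.** The difference of 15 percentage points is conservative, since this year's calves had longer in which to die.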